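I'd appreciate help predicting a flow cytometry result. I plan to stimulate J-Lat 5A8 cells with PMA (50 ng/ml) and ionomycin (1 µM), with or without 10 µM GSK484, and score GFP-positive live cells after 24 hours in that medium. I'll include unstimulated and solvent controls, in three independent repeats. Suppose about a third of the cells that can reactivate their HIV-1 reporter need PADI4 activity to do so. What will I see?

Let's call the GFP-positive fraction with stimulation and solvent F. Only some J-Lat cells reactivate, so the third that need PADI4 is a third of F. With complete inhibition, we are left with two thirds of F.

We should ask whether the inhibitor still works with ionomycin present, since GSK484 is reversible and prefers the low-calcium form of PADI4. Its biochemical IC50 moves from roughly 50 nM without calcium to roughly 250 nM at millimolar calcium. Our 10 µM is still about forty times the higher figure, and the drug stays in the medium throughout. Uptake and serum binding will reduce that margin, but they would have to remove most of it to hide the effect. We should expect substantial inhibition.

Could toxicity exaggerate the drop? PMA and ionomycin will cost us some viability, but both stimulated arms get them. To shift the fraction substantially, GSK484 would have to kill responders preferentially or broadly suppress expression. That is unlikely to dominate at this usual working dose over 24 hours, and our viability data will reveal any marked extra death.

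We might also wonder whether GFP would linger and mask inhibition. The reporter starts silent, though, so with the drug present from the start of stimulation, or ideally added shortly before, there is essentially no existing GFP to clear.

So we should see the GFP-positive share of live cells fall by about a third relative to stimulated solvent controls, or slightly less if inhibition is incomplete. For illustration, 60% would become about 40%, and 30% would become about 20%. Unstimulated cultures should stay near zero, solvent should make little difference, and a clear GFP-positive population will remain with the drug. Since F can vary between days, we should express each treated value relative to its own control and expect a ratio near 0.67.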